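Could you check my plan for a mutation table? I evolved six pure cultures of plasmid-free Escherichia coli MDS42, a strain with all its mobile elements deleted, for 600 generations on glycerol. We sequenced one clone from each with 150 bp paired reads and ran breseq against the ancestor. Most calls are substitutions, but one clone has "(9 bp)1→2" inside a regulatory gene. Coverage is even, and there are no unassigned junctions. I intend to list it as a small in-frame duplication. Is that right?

Yes, list it that way. A call like this needs a second look when the genome carries active insertion sequences. Many of those elements duplicate a few bases of their target as they insert, and breseq can report that duplication alone, leaving out a kilobase or so of DNA between the copies. Your strain has had its mobile elements removed, however, and a pure, plasmid-free culture has no source of new ones. The ordinary reading applies.

Proceed as you would for any small variant.

1. Check the read support, and make sure the ancestor lacks the change.
2. Count it once among the small indels, as a tandem duplication.
3. Draw the two copies side by side, making the gene 9 bp longer.
4. Translate the new allele. Provided the junction creates no stop codon, the protein gains three amino acids and keeps its reading frame.

Whether those extra residues affect growth on glycerol is a separate question, which you can test by rebuilding the allele in the ancestor.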